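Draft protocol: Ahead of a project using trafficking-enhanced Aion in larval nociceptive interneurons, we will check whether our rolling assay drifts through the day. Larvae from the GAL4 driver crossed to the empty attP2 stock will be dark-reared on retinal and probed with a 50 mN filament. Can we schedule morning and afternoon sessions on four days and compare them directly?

Comments: A baseline measured in a project with an efficiently delivered silencer invites a question about dose, because excess protein can disturb behaviour before activation. Enhanced Aion does this from 20×UAS in these neurons, for unknown reasons, which is why 5×UAS is the starting choice. Depressed rolling could conceal a daily drift.

That effect requires the opsin to be expressed, however, and neither parent in this cross carries it. The empty landing site leaves no opsin level to adjust, so run the pilot as drafted.

1. Stagger egg collections so that larvae are equally old at each session.
2. Use the same filament and scorer throughout, testing each larva once.
3. Compare morning and afternoon rolling, treating day as a block.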